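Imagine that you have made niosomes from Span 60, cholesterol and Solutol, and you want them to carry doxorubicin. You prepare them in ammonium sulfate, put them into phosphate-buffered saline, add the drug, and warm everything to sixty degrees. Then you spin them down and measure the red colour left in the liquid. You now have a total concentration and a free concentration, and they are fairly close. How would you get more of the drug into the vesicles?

An entrapment reading reflects both how readily drug enters and how long the trapping gradient survives. Rigid liposomes need heat for entry. These niosomes do not, and heat apparently costs them their gradient. So work at room temperature. Then swap PBS for alkaline Tris, which gives roughly twofold more entrapment, probably by making more drug neutral.

In practice, hydrate a 55:35:10 molar mixture in 120 millimolar ammonium sulfate, size it, and exchange into 0.1 molar Tris at pH 9. Promptly mix nine parts with one part doxorubicin in saline at one milligram per millilitre. Keep it dark, sampling at fifteen, thirty and sixty minutes.

Pellet the vesicles cold. Read equally diluted supernatant and unspun suspension at 482 nanometres in half isopropanol, half Tris, against matching standards. One minus free over total gives your entrapped fraction. Expect a good third to remain free and need removing.

Don't credit everything to the gradient, because even vesicles with Tris on both sides take up drug. Run that control, spin a tube without vesicles, and check drug recovery. This recipe has had little testing, so compare temperatures yourself whenever you change the surfactant or drug.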